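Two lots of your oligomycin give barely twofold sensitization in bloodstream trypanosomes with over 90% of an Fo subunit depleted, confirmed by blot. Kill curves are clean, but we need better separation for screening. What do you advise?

Two matching lots make a product fault unlikely. Bloodstream trypanosomes have considerable spare ATPase, and twofold is plausible with good oligomycin.

We suggest piloting carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme. It can sensitize subunit knockdowns tenfold or more, possibly because the few remaining complexes need ample ATP. Compare induced and uninduced cells by resazurin over ten threefold-spaced doses. Expect to reach millimolar concentrations, so check solubility and cost. Confirm hits by native blot, since carrier defects could also score.

Alternatively, titrate oligomycin from about 1 to 1,000 ng/ml for 30 minutes in medium with 25 to 60 nM TMRE, then read by flow cytometry. Include uninduced cells and a 20 µM FCCP control, and screen at the dose giving the widest gap, aiming for a Z' above 0.5.

You could also compete induced and control cells for five to seven days near the control EC10 to EC20, so small differences accumulate. Failing that, deepen the depletion with a conditional knockout. Use single-use stock aliquots and matched solvent throughout.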